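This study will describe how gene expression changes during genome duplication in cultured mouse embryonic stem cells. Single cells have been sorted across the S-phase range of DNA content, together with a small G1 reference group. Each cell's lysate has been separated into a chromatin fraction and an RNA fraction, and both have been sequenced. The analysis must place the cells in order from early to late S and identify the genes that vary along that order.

**Inclusion.** No cell will be excluded because of its default Seurat phase. G1 is assigned whenever both scores are negative, and it may absorb most true S-phase cells here, leaving S calls for early S and G2/M calls for late S. We will not borrow progression markers, which transfer poorly between systems.

**Staging.** DNA reads will be counted in 40–80 kb bins, omitting X, abnormal chromosomes and blacklisted regions. After correction against the G1 references, a two-state hidden Markov model will identify replicated bins. Each cell's score will be 100 × replicated bins / analyzed bins. We will retain scores of 10–90%, since the extremes are hard to distinguish.

**Markers.** A generalized additive model will relate each gene's log expression to that score. Markers must pass a false discovery rate of 0.05 and reach 1 TPM in at least 20% of cells.

**Validation.** Experience with this approach covers few lines, so we will check that a diffusion map of the markers tracks replication and that Plk1 increases along it in independent data from this cell type. The markers will serve only for ordering within S.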